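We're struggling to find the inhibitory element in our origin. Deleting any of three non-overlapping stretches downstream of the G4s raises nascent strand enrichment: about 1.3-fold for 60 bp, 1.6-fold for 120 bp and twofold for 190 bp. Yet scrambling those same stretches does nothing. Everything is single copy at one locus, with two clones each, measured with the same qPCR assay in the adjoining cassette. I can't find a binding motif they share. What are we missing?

There probably isn't an inhibitory element. Each deletion brings the start site closer to your cassette amplicon, so more short nascent strands reach it. That explains why the gain tracks deletion length, while scrambling, which preserves distance, does nothing. A real spacing effect on firing, perhaps through nucleosome positioning, is the less likely alternative.

- Start with your existing preps and an amplicon upstream of the G4s, where distances haven't changed. Equal signals across alleles support geometry, whereas a rise on both sides suggests more initiation.
- Run two or three further cassette amplicons and plot signal against distance from the G4s in each allele. Geometry puts all the alleles on one curve. Use genomic DNA standards to correct for primer efficiency, and normalise to an endogenous origin.
- If it remains ambiguous, insert about 190 bp of neutral DNA just before the cassette in the largest deletion. This restores the distance to the amplicon while leaving the origin's internal spacing altered, so a return to baseline argues for geometry.

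Your scrambles already argue against a motif, so I'd stop that search. For future mapping, use substitutions of equal length and keep the strand size window identical between preps.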